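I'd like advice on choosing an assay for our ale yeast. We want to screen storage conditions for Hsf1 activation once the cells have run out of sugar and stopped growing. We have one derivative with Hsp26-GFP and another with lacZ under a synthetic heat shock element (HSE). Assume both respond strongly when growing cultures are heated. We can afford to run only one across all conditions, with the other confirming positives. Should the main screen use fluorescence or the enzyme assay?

Try both on sugar-starved, stationary ale yeast before choosing, and suspend the confirmation rule until you see the outcome. If one reporter misses your stress, requiring both loses the response whichever you run first.

In the laboratory strain BY4741, glucose starvation can raise Hsp26-GFP, most clearly in stationary phase, while HSE-lacZ responds poorly. Peroxide in growing cells can favor lacZ instead. The starvation evidence is thin and different labs get different answers, so treat this as a risk to test in your brewing strain. Good heat responses do not remove it.

1. Start three independent cultures of each derivative, and split them while they are growing exponentially in 2% glucose.
2. Shift one portion to 0.05% glucose, another to a second low level, and a matched control to 2%. Grow them to stationary phase, then give 3 hours in matching fresh medium. This recipe comes from laboratory yeast, so include a typical storage condition and its control too.
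3. Take early and late samples, correct both signals for cell density, and compare each with its own control.
4. Include heat, starting with 42°C for 20 minutes. Heat some cells at A600 0.2–0.8 as well, because the response may be lost once growth stops.
5. Should heat be the only effective treatment, measure target mRNA before concluding that activation is undetectable. Should heat fail as well, check density and the assays.
6. Keep any response seen in a single reporter, without assuming that it comes from Hsf1. Another regulator, such as Msn2, might account for it. Begin with target mRNA and mutation of the responding promoter's HSEs, and withhold the Hsf1 claim if the mutation makes no difference.

If both detect your stress at the same severity, time and growth phase, screen with the cheaper assay and confirm with the other. If only one does, choose it and drop the confirmation requirement.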